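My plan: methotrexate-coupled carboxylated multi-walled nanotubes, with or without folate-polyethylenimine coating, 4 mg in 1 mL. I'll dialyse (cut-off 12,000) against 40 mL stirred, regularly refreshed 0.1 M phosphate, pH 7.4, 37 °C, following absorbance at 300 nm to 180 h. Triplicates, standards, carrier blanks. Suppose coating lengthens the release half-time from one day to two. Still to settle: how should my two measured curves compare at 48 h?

We have two steps in series, since methotrexate must leave the nanotubes and then cross the bag. At 454 daltons it is far below the 12,000 cut-off, and from a 1 mL bag in a stirred bath we'd expect an escape half-time of roughly an hour or two. To mask release half-times of 24 and 48 hours, that would have to approach a day. Here it should only trim a few percentage points, and a free-methotrexate bag would measure the lag.

Could the bath saturate? Even if we generously assume 2 mg of drug, we reach only 0.05 mg/mL in 40 mL, far below the solubility of ionized methotrexate at pH 7.4. At equilibrium only about one part in 41 of the free drug stays inside, and refreshing lowers that further.

Folate also absorbs at 300 nm, but polymer-bound folate should mostly stay with the carrier, and our coated blank accounts for modest leakage.

Assuming roughly first-order release, 48 hours is two half-times for the uncoated tubes and one for the coated. We therefore expect about 75% versus 50% of the releasable drug, each perhaps slightly lower because of the membrane. Once we add back the drug removed at each buffer change and normalize to each formulation's own releasable load, the coated curve should lie about 25 percentage points below the uncoated one, at roughly two-thirds its height.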